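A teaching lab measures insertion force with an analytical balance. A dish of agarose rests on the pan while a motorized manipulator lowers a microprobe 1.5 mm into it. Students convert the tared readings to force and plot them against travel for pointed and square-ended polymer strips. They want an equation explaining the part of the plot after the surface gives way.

The balance feels both tip resistance and sidewall drag. Let x be travel, z actual penetration, and f drag per embedded length, assumed constant. Then F = Ftip + fz, so the post-puncture slope is

Ke = dFtip/dx + f(dz/dx).

A sharp, thin tip usually extends a straight crack at steady load, so the first term nearly vanishes and dz/dx ≈ 1. A blunt tip can form conical cracks and compress the gel. Penetration then lags, and Ke can be tens of times larger or more. Yet large f also raises Ke, so one slope cannot separate the terms.

Dividing by the pre-puncture slope gives φ = Ke/Ki, typically below about 0.3 for straight cracks in short polyimide insertions. Higher values inherit the same ambiguity.

Each term therefore needs its own observation. Film crack shape and tip depth using DiI at 2 mg/mL in ethanol. Record withdrawal, where substantial force suggests friction or adhesion. Group trials by mode before averaging. Laboratories report mixed behavior, so test these expectations on your own strips.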